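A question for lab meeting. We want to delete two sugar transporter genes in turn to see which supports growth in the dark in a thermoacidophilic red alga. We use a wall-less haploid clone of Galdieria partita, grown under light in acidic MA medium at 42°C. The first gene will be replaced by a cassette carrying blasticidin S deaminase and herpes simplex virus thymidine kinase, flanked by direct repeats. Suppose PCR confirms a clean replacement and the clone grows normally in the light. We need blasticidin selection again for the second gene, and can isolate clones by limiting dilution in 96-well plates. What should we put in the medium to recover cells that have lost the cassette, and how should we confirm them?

The cassette already provides a route to its own removal. Recombination between the direct repeats should excise both markers and leave one repeat, while cells that keep the viral thymidine kinase will convert ganciclovir into a toxic nucleotide. What needs thought is whether that selection will work in this medium.

Acid and 42°C could shorten the drug's life, but ganciclovir has an acyclic side chain in place of the sugar whose bond makes ordinary purine nucleosides so acid-labile. I would not reject it on that ground. Low pH will partly protonate it and may reduce uptake, so a mammalian dose could be much too low. The missing wall should not hinder entry.

The stock solution also matters. The sodium salt is alkaline, and a large volume of DMSO could stress wall-less cells, whereas dissolving the free compound in acidic medium avoids both problems. Blasticidin must be withdrawn, because it would kill precisely the cells we want. Sugar is unnecessary in the light and could favour changes that compensate for the missing transporter, so I would leave it out.

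Survival alone will not prove excision. A point mutation in the kinase would give ganciclovir resistance while leaving the deaminase intact, ruining the second selection. Silencing could mislead similarly. Limiting dilution can also yield mixed wells, where the shorter excision product would amplify preferentially and hide cells that retain the cassette.

I would grow the clone for several generations without blasticidin, select in illuminated, sugar-free MA containing ganciclovir, and isolate survivors by limiting dilution. The first precaution is to choose a dose that kills the cassette strain but spares the unmodified parent. The second is to accept only clones that give the expected sequenced junction across the locus, lack an internal cassette PCR product, and are again killed by blasticidin in a replica well. I am fairly confident that this will recover reusable clones, although the effective dose has to be measured.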